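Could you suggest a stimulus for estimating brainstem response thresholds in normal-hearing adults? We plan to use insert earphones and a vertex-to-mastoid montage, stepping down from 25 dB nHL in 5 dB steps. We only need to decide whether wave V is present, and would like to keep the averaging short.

The natural candidate, a chirp, works by giving different inputs different start times. That can carry a cost whenever one detector receives several of those inputs, because its own drive gets spread out.

Near 90 dB peak-equivalent SPL, chirps do diminish the basal response, probably because intense low frequencies excite the base out of step with its own frequencies. Pink spectra increase this loss without improving percentage apical gain, leaving less wave-V benefit than white.

That account needs low frequencies strong enough to drive distant places, however, and your series starts at only 25 dB nHL. Excitation there is much more confined, and the chirp's advantage for wave V is well established. Use a standard broadband rising chirp, calibrated in nHL for your earphones. Descend as planned, and take the lowest level with a repeatable wave V as threshold.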